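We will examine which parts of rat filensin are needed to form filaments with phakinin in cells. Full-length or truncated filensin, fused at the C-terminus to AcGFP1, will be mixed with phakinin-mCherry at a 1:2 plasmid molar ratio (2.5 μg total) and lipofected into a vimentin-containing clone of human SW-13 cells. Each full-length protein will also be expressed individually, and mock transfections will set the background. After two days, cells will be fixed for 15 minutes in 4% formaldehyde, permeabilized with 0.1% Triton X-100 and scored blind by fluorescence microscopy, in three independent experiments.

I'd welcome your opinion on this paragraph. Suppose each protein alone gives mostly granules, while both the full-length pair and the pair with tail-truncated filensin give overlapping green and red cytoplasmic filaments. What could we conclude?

You could conclude that filensin and phakinin need each other to form filaments in these cells, and that the deleted tail region is dispensable for this.

The host vimentin raises the possibility that the tagged proteins merely coat or join an existing network. If either did so readily, however, it should look filamentous when expressed alone in the same clone, and instead each gives mostly granules. Filaments appear with the partner and contain both colours, which supports co-assembly. The pair might still contact vimentin, but that would not alter the finding that truncated filensin works with phakinin here. The design suits your question, and the paragraph should specify the truncation boundaries.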